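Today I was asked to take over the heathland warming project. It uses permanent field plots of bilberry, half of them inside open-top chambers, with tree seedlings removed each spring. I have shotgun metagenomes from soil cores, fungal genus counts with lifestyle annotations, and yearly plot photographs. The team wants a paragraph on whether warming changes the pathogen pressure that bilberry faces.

These counts arise when DNA from everything in a core is sequenced, matched to references and labelled by genus. A fungus earns the label "plant pathogen" by attacking some plant, so parasites of the moss carpet can enter the same total as parasites of bilberry. Shotgun sequencing does nothing to separate them, and removing tree seedlings leaves the carpet intact. If the chambers dry out the moss, my total could fall with no change for bilberry.

My first job is therefore to break up the total. For each genus, I'll take the warmed mean share minus the ambient mean share and divide by the same difference for the guild. Then I'll verify the largest contributors' identities and read their host records. I'll rerun abundance and diversity models without the top contributor and without specialists on other plants, showing both sets of estimates.

A known bilberry pathogen still counts, however dominant it is. Moss is only a suspicion for now, which I can test against the photographs and separately sampled moss and bilberry tissue.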